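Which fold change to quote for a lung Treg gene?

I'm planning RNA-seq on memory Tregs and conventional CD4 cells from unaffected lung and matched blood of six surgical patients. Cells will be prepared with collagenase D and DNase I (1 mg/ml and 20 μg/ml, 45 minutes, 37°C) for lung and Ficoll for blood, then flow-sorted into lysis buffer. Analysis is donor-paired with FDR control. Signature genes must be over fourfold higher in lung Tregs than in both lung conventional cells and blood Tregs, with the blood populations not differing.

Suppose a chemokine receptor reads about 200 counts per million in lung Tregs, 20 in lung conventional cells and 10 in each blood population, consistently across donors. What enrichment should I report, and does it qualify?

Only the lung cells spend 45 minutes in warm collagenase, which can induce stress and immediate-early genes. However, lung conventional cells go through the same digest and reach only 20 counts per million, twice the blood level. To explain 200, digestion would need to induce this receptor strongly and almost exclusively in Tregs, which is unlikely for a brief, largely generic stress response.

Report **about tenfold enrichment over lung conventional cells** (log2 about 3.3) and **twentyfold over blood Tregs** (log2 about 4.3). If you quote one number, use tenfold and name the comparator. Both exceed fourfold and the blood populations match, so the gene qualifies, with consistent differences this large expected to pass your donor-paired FDR threshold.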